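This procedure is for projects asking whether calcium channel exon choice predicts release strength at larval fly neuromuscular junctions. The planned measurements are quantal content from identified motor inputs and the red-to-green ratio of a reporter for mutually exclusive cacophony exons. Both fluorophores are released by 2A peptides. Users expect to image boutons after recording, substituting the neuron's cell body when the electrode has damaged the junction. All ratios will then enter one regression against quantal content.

Each ratio arises from splicing in the nucleus, followed by translation and imaging at a particular site. With these reporters, motor terminals favor the dominant exon more strongly than cell bodies do.

1. Choose boutons for every input before starting. Substituting cell bodies shifts some points along the ratio axis, which can create or obscure a correlation with release.

2. Image before inserting electrodes, using matched, unsaturated settings and avoiding aggregates. This removes the need for substitutes.

3. Record the compartment with each ratio. Pooling requires demonstrated agreement, which cannot be expected from these reporters in motor neurons.

4. Repeat with a color-swapped construct at the same settings to test whether the relationship depends on color. For each input type, calculate exon B signal over exon A signal in both constructs. If they splice alike, the square root of the two ratios' product gives the molar ratio of reporter products, which does not establish the channel isoforms present at the synapse.

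5. Regress quantal content on bouton ratios alone, leaving out inputs that lack a usable bouton image.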